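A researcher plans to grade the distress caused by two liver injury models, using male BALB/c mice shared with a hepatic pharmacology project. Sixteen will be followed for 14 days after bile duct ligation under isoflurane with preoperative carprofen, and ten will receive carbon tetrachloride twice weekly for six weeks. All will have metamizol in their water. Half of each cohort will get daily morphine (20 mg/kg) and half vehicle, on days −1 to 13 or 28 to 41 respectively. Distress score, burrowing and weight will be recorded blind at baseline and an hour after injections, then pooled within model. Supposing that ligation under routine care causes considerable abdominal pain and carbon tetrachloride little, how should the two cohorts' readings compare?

Morphine at 20 mg/kg is strongly active an hour after injection. It relieves pain, but also causes restless locomotion and disrupts burrowing in mice, and repeated doses can reduce weight.

Half of each cohort will be measured in that state. Morphine will mask pain after ligation while making the otherwise comfortable carbon tetrachloride mice look impaired, so the pooled readings should lie closer together than the models do under routine care. Ligation will probably still look worse, because cholestatic illness and weight loss persist despite analgesia, but the gap will misrepresent the difference in distress.

The models should be graded using only the vehicle mice, eight versus five, with morphine-treated animals analysed separately.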